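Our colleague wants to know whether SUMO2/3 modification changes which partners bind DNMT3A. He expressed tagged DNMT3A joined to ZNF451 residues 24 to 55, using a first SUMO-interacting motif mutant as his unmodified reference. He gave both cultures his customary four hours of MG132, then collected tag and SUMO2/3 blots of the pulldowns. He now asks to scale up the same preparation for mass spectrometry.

This design could hide SUMO-dependent partners by shrinking the contrast between samples. Above all, he should omit MG132, which can suppress modification by this module, probably by exhausting free SUMO2/3. His reference also needs both SUMO-interacting motifs mutated, since one mutation can leave cellular activity.

Before scaling up, he should repeat small pulldowns with 20 mM N-ethylmaleimide and compare SUMO2/3-to-tag ratios with and without MG132. Reports conflict, and the effect is unestablished for DNMT3A. The drug belongs in the final preparation only if it raises that ratio.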